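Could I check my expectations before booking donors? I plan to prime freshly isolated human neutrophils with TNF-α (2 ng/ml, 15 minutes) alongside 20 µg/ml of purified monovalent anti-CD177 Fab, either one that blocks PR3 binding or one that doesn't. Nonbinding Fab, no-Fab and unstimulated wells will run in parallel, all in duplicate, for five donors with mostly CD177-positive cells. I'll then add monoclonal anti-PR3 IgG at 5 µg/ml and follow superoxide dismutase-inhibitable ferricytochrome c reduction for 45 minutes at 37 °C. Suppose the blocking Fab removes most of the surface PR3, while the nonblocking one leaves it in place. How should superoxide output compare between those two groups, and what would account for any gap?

TNF-α priming brings PR3 to the surface, where CD177 holds much of it. Anti-PR3 IgG then binds and engages Fcγ receptors, activating NADPH oxidase. Removing most of that PR3 leaves the antibody much less to work with.

A lower signal could also mean fewer living cells, so could the Fab be killing them? It would have to kill a large fraction within about an hour, and do so only in the blocking group. Fresh neutrophils normally take many hours to undergo appreciable apoptosis, and a purified monovalent Fab can neither crosslink its target nor recruit Fc-dependent killing. Both groups also get the same TNF-α and the same dose of a CD177-binding Fab, so cell death is not a credible explanation.

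I would expect the nonblocking group to resemble the nonbinding and no-Fab controls in each donor. The blocking group should produce clearly less superoxide, probably remaining above unstimulated wells because some PR3 persists. The gap reflects the loss of CD177-presented PR3 available to the activating antibody.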